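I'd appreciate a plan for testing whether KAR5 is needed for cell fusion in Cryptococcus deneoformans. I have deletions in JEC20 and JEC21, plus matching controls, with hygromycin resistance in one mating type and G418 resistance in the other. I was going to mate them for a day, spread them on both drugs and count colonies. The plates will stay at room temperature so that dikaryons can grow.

Add microscopy, because each colony requires outgrowth as well as fusion. Your species often fuses its nuclei early, and even at room temperature you should expect three- to fourfold fewer colonies with one or both parents lacking KAR5.

Run wild-type, one-mutant and two-mutant crosses together. Calculate R, the double-resistant frequency relative to wild type. With one parent fluorescent, inspect about 100 tube-linked pairs after 24 hours and calculate F, the fraction sharing fluorescence relative to wild type. Low F shows defective fusion, whereas normal F with low R suggests losses afterward.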